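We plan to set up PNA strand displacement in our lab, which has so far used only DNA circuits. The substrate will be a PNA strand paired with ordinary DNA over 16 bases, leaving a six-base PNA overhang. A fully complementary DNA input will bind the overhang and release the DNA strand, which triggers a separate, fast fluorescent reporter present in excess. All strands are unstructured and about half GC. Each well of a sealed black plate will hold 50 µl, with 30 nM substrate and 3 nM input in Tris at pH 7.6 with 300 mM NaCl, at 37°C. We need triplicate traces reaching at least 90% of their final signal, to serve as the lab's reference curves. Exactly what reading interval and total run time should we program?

Your substrate is in tenfold excess, so the signal should rise roughly exponentially, reaching 90% at 2.3/(k × 30 nM). A six-base DNA toehold typically gives k near 10⁶ M⁻¹ s⁻¹, which would mean 2.3/0.03, or about 77 seconds. The question is whether that rate carries over to PNA.

Toehold binding should be strong, and the products gain six base pairs, so an unfavorable equilibrium is unlikely. Your strands are unstructured and the reporter is fast, which removes two other possible delays. Your salt also screens repulsion between the DNA strands.

The backbone is harder to dismiss. Each branch migration step requires opening a PNA–DNA pair, and although an equivalent pair replaces it, the barrier may be higher than in DNA. Uncharged PNA can also aggregate or stick to plastic, lowering the effective substrate concentration. Either could slow the reaction considerably. At 10⁵ M⁻¹ s⁻¹, you would need 2.3/0.003, or about 770 seconds, and at 10⁴ you would need 2.3/0.0003, or about 7,700 seconds, just over two hours.

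A short run could therefore miss the plateau, while sparse readings could miss a fast rise. Running longer costs little because the seal limits evaporation, although constant rapid reading could bleach the dye and slow leak could distort the endpoint.

Program readings every 10 seconds for the first 10 minutes, then every 2 minutes to a total of 8 hours, starting immediately after adding input to the prewarmed triplicates. As precautions, use a nonbinding plate and include no-input wells so that you can subtract leak.

I expect you to reach 90% within minutes to a couple of hours. The rate is uncertain by at least tenfold, but I am fairly confident that this schedule will capture both the rise and the plateau.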